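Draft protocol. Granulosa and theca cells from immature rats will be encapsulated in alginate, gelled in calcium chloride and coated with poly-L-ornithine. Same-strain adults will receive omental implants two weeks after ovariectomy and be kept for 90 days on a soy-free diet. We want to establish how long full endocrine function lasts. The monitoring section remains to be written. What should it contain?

Comments. The support has as long to change as the cells do. When a support alters without breaking or killing its contents, one output can be lost selectively, and general health checks will exaggerate the implant's working life.

Here the output at risk is estradiol. It can begin declining around day 40-60 in intact, barely fibrotic capsules with viable cells, while progesterone stays level and gonadotropins stay low. Mineralization of the gel is suspected but unproven. Some labs obtain lasting output with other calcium-gelled implants, and nobody knows why, so establish what yours do.

1. Include ovary-intact and empty-capsule groups.
2. Consider a parallel strontium-gelled group with its own empty capsules. Early evidence suggests that it avoids the decline.
3. Assay estradiol, progesterone, FSH and LH weekly through day 90.
4. Subtract mean empty-capsule estradiol from the treated mean on days 30 and 90. Divide the later difference by the earlier one. Stable output gives about one.
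5. Stain early and late explants with von Kossa.
6. If only estradiol falls, examine the gel first. If progesterone rises or both gels fail, investigate luteinization, oxygen supply and cell loss.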